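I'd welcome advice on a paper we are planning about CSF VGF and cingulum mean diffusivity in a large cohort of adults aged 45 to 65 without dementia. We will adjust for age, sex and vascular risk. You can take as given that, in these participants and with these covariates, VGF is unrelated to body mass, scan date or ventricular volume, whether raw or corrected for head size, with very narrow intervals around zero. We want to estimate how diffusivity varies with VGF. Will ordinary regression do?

Yes, it will. The concern with this kind of analysis is that associations between synaptic proteins and diffusivity in aging adults weaken, often to nonsignificance, when ventricular volume is added. Whether that reflects measurement artifact or shared neurodegeneration is unresolved, so I would normally ask for estimates with and without it.

However, ventricular size can only produce your slope if it is related to the protein given the covariates. You specify that it is not, in the same participants and with good precision. A nonsignificant result with a wide interval would not have been enough, but tight intervals around zero are.

Extract cingulum diffusivity after your normal quality control, and regress it on VGF, age, sex and vascular risk. Check linearity, residual spread and influential observations. Report the VGF coefficient with its confidence interval as a cross-sectional association, and include the estimate relating VGF to ventricular volume so that readers can follow your reasoning. Use the model you planned, with no ventricular adjustment.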